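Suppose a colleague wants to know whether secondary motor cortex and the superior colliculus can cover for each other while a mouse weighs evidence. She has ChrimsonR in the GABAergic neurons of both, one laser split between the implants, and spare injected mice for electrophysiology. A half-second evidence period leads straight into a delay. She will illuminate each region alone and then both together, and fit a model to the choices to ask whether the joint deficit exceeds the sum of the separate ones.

Notice that single laser. Both regions will get the same pulse rate, although they may need different ones. In cortex, suppression can last far longer than you'd guess from channel or synaptic decay, so about 10 Hz can be enough. The colliculus may need 20 Hz.

Why not just run everything fast? Because cortex may then stay inhibited into the delay, and her model will assign the resulting errors to the evidence period. Tapering the light is no guarantee against that.

So she calibrates first, one region at a time, in awake mice that have expressed the virus as long as her trained animals. She uses an optrode whose fiber ends 200 to 300 microns above the electrode tip. Her pulses are 635 nanometers, two milliseconds, and two milliwatts at the patch cable tip. She tries 5, 10, 20 and 40 Hz, with about twenty sweeps apiece. Each sweep has four seconds of baseline, half a second of pulses and several seconds of recovery.

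For each suppressed unit, she calculates one minus the ratio of train firing to baseline firing. She also examines spikes between pulses, rebound and recovery time. She wants the lowest rate giving almost total silence, with firing restored very early in the delay. Escaping spikes mean go faster, and a lingering tail means go slower. If she can't satisfy both, she varies power and width. The numbers I've quoted are thinly supported, so her measurements take precedence.

Now for the decision that matters most. If the rates differ, she runs the joint condition at the lower one and reports the other region as partly silenced. The single-region conditions in her model must use those same settings, or the sum means nothing. Finally, she mixes in trials with light during the intertrial interval. Choices should be unaffected, though that alone won't rule out spillover.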